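A dark band beside the optic nerve can look like detached tissue on an eye scan. Sometimes collagen has simply changed the light's polarization to one that the instrument cannot detect. Neighbouring slices show the band too. Observations that share a blind spot can corroborate something false.

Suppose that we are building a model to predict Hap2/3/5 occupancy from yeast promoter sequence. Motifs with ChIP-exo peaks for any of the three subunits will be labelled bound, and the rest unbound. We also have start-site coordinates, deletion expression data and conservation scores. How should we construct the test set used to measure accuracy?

Training and test labels would come from one kind of measurement, so the test would reward learning its errors.

| Eye scan | Occupancy model |
|---|---|
| Polarization-sensitive detection | Crosslinking and antibody capture |
| Several slices | Several subunits and held-out labels |
| Intact tissue looks absent | Occupied motifs look empty |

About a third of this complex's sites go undetected, chiefly between 200 bp upstream and 100 bp downstream of start sites, possibly through obstruction by initiation factors. A model that correctly predicted them would be penalised.

Repair the labels before splitting the data. Add peaks from other reliable ChIP datasets, without treating a second absence as proof. Remove peakless proximal motifs at Hap-dependent genes from the unbound class, and mark those genes as candidate direct targets. Build the test set using UV dimer footprints, measured against naked DNA and checked for disappearance in a deletion mutant.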